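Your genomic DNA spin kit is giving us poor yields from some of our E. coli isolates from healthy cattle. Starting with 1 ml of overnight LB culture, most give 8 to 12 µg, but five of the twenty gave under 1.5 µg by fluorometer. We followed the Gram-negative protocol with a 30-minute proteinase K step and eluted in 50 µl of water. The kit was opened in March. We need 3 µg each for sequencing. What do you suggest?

With fifteen isolates working well, the kit is probably fine, and my best bet is incomplete lysis or column clogging in the other five. Capsule and other surface polysaccharides are common culprits in wild E. coli, so look for mucoid colonies, loose pellets or liquid lingering above the membrane.

Regrow those five to an OD600 of about 1, harvest 2 ml, and wash the pellet in 1 M NaCl and then PBS. Resuspend completely, extend proteinase K to one or two hours at 56 °C, and spin out debris before adding ethanol. Elute twice with 50 µl of 10 mM Tris, pH 8.5, warmed to 60 °C, allowing five minutes each time. Include a good isolate as a control.

Two other causes are worth checking. The five may simply give fewer cells, through poor growth or prophage lysis, so compare overnight ODs and harvest more, or earlier, if they are low. They may also have high nuclease activity, which would show as a low smear when you run the existing eluates on a gel. In that case, keep pellets cold and add lysis buffer promptly.

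If yields stay low, pool three or four preps per isolate and concentrate with magnetic beads, or use CTAB extraction, which handles polysaccharide well. Ask your sequencing facility too, as many library preparations need far less than 3 µg.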